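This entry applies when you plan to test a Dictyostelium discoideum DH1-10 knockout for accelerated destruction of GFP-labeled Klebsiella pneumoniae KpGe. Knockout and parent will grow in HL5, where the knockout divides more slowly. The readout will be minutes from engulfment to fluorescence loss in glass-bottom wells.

1. Time the parent at 7 × 10⁵ and 3 × 10⁶ cells/mL, twice, scoring uptake and about 30 bacteria per culture. DH1-10 grown to 2–5 × 10⁶/mL gives a KpGe half-life of roughly 15 minutes, while the few minutes expected of sparse cells could conceal faster killing.
2. Use dense cultures only if they alone are slow and still feed well, since stocks or assay conditions might also explain slowness. Otherwise stay sparse, trying shorter frame intervals if killing is fast.
3. Seed the knockout more heavily and harvest both lines at equal, recorded densities, so that poor growth cannot pass for better killing.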